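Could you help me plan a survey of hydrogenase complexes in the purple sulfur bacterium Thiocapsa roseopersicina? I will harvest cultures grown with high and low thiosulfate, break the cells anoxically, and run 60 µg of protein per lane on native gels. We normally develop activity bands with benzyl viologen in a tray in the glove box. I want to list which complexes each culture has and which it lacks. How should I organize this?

Run each extract at equal loads on three gel pieces. Stain two under 100% H2, sealed and flushed at a safely vented station, one with 1 mM methyl viologen and one with 1 mM benzyl viologen. Stain the third with 1 mM benzyl viologen in glove box gas for the same time. Benzyl viologen in chamber gas misses a major Hox form in Synechocystis, so check that risk in Thiocapsa. If the benzyl viologen patterns match, your box suffices for that extract and dye. Otherwise, build your list from the pure hydrogen pieces.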